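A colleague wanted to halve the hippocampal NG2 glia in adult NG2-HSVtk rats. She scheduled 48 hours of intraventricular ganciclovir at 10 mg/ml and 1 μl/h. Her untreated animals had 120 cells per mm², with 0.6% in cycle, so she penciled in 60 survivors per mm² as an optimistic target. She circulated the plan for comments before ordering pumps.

A forecast of 60 would overstate the survivors at least fiftyfold. Each death prompts neighboring NG2 glia to divide while the drug is still present, which probably exposes nearly the entire population within two days, however few were cycling initially.

She should expect around 120 × 0.15 = 18 cells per mm² after one day and fewer than 120 × 0.01 = 1.2 after two. Halving the population calls for piloting lower doses with earlier sampling. Because depletion is inconsistent across laboratories, she should verify it with NG2 and Olig2 co-staining.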